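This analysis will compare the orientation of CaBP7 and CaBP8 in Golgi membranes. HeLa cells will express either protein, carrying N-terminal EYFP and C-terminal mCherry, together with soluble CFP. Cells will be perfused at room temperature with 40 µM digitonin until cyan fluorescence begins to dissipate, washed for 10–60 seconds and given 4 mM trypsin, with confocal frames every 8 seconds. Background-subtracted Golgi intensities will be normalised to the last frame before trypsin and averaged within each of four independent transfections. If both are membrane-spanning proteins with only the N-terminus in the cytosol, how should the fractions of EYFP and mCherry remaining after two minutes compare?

It helps to follow each tag from the intact cell to your final ratio. Digitonin opens the cholesterol-rich plasma membrane and lets CFP escape, while brief exposure should largely spare the Golgi. Could the fusions wash out too, or bleach, and mimic digestion? A membrane-spanning protein should stay anchored, and any soluble pool lost before trypsin drops out through your normalisation. Two minutes adds only about fifteen frames. To mimic digestion, bleaching would have to remove most of the EYFP over those frames while sparing mCherry, which is unlikely at ordinary settings. Extraction or focal drift would affect both colours, since they share one molecule. A run without trypsin would measure this small background loss.

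Trypsin then reaches the cytosolic domain. It need not destroy the resistant EYFP barrel, because cutting the linker or CaBP portion releases it into the bath. Left behind is the transmembrane stub, carrying mCherry in the lumen. That stub could lose its Golgi retention signals, but trafficking is largely stalled in permeabilised cells at room temperature, so it has little chance to leave. Eventually trypsin or residual digitonin could damage the cells enough to lose red as well, but that should be slower than cleavage of an exposed tether.

For both CaBP7 and CaBP8, you should therefore see a much smaller fraction of EYFP than mCherry remaining at two minutes. As rough estimates, expect EYFP at 0–20% of its starting value and mCherry at 70–100%. Small differences in digestion rate between the proteins would not imply different orientations.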